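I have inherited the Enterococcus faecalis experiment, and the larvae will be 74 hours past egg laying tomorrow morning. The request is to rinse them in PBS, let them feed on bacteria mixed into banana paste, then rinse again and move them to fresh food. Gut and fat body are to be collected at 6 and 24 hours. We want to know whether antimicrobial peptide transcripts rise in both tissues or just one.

I need these young larvae to survive with their organs undamaged, so is there any reason to avoid PBS? There would be if I were infecting them with a needle. Their bodies are pressurized, and piercing them in buffer regularly forces out gut and fat body, so I would do that under mineral oil. Here the bacteria enter by mouth and the body wall stays whole until dissection. The usual rinses are fine, and I will follow the request as written.

I will move the animals with a soft brush and give matched siblings banana paste containing buffer alone. Both groups will get the same feeding time, temperature and washes. I will set up several independent vials per condition so that one unusual vial cannot decide the result.

At each harvest, I will separate gut from fat body in cold PBS and extract their RNA separately. Then I will normalize the peptide transcripts to a stable host reference and compare each tissue with its control from the same time.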